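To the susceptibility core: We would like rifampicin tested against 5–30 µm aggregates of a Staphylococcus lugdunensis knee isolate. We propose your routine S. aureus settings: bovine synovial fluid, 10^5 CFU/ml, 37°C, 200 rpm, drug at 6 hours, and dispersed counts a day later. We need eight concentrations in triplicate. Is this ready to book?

Reply: The plan borrows an incubation time to obtain a particular structure. Elapsed time stands in for a stage of growth only while the rate stays the same, and a new organism may keep a different pace.

S. aureus can give your target size at about 6 hours, then visible clumps by about 9. Very limited evidence suggests that S. lugdunensis mostly stays within 10–15 µm at 6 hours. You might therefore test only the small end of your range and credit the result to all of it.

Please book a pilot first, especially as results differ between labs even for S. aureus. We will image your isolate in the final plate and fluid lot before, at and after 6 hours, then schedule rifampicin for when aggregates cover your range without visible clumps. Size may affect killing, so if clumps form later, test those too before drawing conclusions about joint infection generally.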